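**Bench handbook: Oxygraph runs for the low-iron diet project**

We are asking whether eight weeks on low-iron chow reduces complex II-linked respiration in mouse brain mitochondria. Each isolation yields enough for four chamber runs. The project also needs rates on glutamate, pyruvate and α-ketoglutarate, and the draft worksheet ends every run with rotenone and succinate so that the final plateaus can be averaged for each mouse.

1. **Compare capacity using only runs with glutamate and no added α-ketoglutarate.** Even after rotenone, α-ketoglutarate can depress succinate respiration enough to hide a deficit of about a fifth. It probably promotes formation of the complex II inhibitor oxaloacetate, which glutamate clears. Averaging all plateaus could therefore dilute a diet effect.
2. **Load the main run with 10 mM glutamate and 2 mM malate.** Follow with 2 mM ADP and 10 mM pyruvate to obtain the complex I-linked rate.
3. **Inject about 1.5 µM rotenone and then 10 mM succinate.** Titrate beforehand so that neither dose falls short. Read the plateau, then add atractyloside to measure respiration without phosphorylation.
4. **Use a separate chamber for α-ketoglutarate.** Log 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate) for each mouse. This suppression is not widely characterised and could vary with diet, so a common correction factor is unsafe.
5. **Spend another run on confirmation.** Keep glutamate, but give succinate ahead of rotenone. A sound conclusion about diet should hold in both orders.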